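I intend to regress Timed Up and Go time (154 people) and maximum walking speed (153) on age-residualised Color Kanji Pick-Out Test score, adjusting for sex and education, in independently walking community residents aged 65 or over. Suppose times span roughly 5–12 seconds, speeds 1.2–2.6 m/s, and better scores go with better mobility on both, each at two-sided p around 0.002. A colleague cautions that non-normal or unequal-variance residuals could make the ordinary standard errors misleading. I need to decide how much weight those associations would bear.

Your colleague's concern can be sized from the numbers. With about 150 people, p around 0.002 means a t statistic near 3.1, so the true standard errors would need to be roughly 60% larger to push the results past 0.05.

Starting with the walk itself, recruiting independent walkers leaves out the most impaired people, who would produce extreme times. Your 5–12 second range allows some right skew, but contains no 30-second straggler, and the speeds are similarly contained. Converting time to speed also compresses the slow tail. Whatever the model does not explain passes into the residuals, and at this sample size moderate non-normality largely averages out of the slope. Unequal variance does not average out, but a 60% error would require scatter heavily concentrated at extreme scores. A change of roughly 10–20% is more plausible, leaving p around 0.01 or below. HC3 standard errors and an influence plot would document this easily.

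On the cognitive side, residualising removes the score's linear age trend, while age-related variation in mobility stays in the error term. That mainly costs precision. Adjusting for sex and education can reintroduce a little correlation with age, so including age directly is tidier, but I would not expect it to erase the associations.

You can give both associations reasonable weight, and I would expect them to survive robust standard errors. They are modest, with partial correlations of about 0.25, or roughly 6% of the remaining variance. Because the two tests share walking ability and nearly all their participants, they count as consistent evidence from one sample. Report the slopes and confidence intervals as showing that better performance for age accompanies better mobility in independently walking older adults, without claiming causation or useful individual prediction.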